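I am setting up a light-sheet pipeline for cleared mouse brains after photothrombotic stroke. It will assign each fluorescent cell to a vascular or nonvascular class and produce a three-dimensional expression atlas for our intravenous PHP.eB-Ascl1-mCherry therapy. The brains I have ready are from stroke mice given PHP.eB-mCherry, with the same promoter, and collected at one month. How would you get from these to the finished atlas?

Use those brains to tune clearing and segmentation, but build the atlas from mice given Ascl1-mCherry. Imaging every cell cannot correct for injecting a different construct. Stroke can make a plain reporter label vessels heavily, while a transcription factor in the same backbone can remove most of that signal. Whether Ascl1 does so is uncertain, because the evidence covers very few designs.

First, dose stroke mice with the therapy exactly as you intend to treat them. Process stroke and healthy mCherry-only animals in parallel, and include independent lineage tracing in case Ascl1 changes cell identity.

Next, clear brains at roughly three days, seven days and one month. Define vessels by CD31 staining. In companion sections, check Ascl1 protein, Ly6A, and neuronal and glial markers.

Then have the pipeline export densities and proportions for the core, rim and opposite hemisphere, keeping each vector's atlas separate.

Finally, if vessels look dark, isolate CD31-positive cells from additional mice and measure cargo RNA and vector genomes before marking them as nonexpressing.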